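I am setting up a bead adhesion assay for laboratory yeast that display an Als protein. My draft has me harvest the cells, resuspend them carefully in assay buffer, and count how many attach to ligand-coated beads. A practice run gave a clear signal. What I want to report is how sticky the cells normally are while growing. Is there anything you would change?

Drop the harvest. Als adhesins are switched on by force, and with Als5p, pelleting once and resuspending carefully can make binding approach twice its starting level.

Grow your yeast in a buffered medium that also suits the assay, pipette the culture slowly onto the beads, and keep incubation within ten minutes. Should you need another buffer, try the exchange first with the culture's own medium and require agreement with an unspun sample. Slower spins and recovery periods are unproven remedies, and other Als proteins need their own spun-versus-unspun check.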